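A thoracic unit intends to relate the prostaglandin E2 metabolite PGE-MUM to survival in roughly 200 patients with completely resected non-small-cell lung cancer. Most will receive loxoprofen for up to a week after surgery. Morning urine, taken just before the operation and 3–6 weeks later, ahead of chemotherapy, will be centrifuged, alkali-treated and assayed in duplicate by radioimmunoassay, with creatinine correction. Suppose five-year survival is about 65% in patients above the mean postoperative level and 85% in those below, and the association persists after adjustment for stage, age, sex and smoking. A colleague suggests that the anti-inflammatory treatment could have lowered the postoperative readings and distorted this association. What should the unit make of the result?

Loxoprofen does lower prostaglandin synthesis, so your colleague's question comes down to timing. It inhibits cyclooxygenase reversibly, and the drug and its active metabolite have half-lives of roughly one to two hours. Urinary PGE-MUM should recover within a few days of stopping. Your samples come at least two weeks after the last scheduled dose, or well over a hundred half-lives, so that course cannot plausibly still be suppressing them.

Continued or self-administered NSAIDs for wound pain are a separate possibility. Scattered use would move some high producers into the low group and tend to weaken the association. To create a 20-point survival gap, use would have to be common and strongly concentrated among patients already likely to do well. Nothing here suggests that, and medication records would allow a simple analysis excluding recent users.

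Among the handling steps, centrifugation removes sediment while leaving this soluble metabolite, and alkali deliberately converts it to the stable bicyclic form that the assay measures. Neither should sort patients by prognosis. Creatinine correction does a little more than adjust for dilution, because patients with low muscle mass excrete less creatinine and so have higher ratios. Frailty could therefore contribute, but adjustment for age and sex absorbs part of that, and the remaining variation in fit surgical patients is probably modest beside the severalfold spread in PGE-MUM. Checking against body size would be reasonable.

I would accept the result as evidence that higher postoperative PGE-MUM is associated with poorer survival in this cohort, independently of the factors you adjusted for. The week of loxoprofen is no reason to discount it. The marker could reflect residual tumour or the patient's own inflammation, so the result does not show that lowering PGE2 would help, and the cutoff at your cohort's mean needs validation elsewhere before it guides treatment.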